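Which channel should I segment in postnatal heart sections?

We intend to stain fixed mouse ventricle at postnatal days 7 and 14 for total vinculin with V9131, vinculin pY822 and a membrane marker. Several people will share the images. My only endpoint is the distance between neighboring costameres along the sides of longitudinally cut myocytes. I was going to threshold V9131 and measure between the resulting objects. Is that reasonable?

Thresholding total vinculin is the standard way to pick out adhesion structures, and it goes wrong when someone uses the resulting mask to quantify pY822 in developing heart. Most of that phospho-staining sits in cytoplasmic puncta that the mask leaves out.

Your endpoint, though, is costamere spacing. You need the positions of the costameres, and V9131 is well suited to finding them. No phospho-intensity enters the calculation, so leaving out the puncta loses you nothing.

Choose cells whose long axes lie in the imaging plane, and use single optical sections or thin projections so that neighboring cells don't overlap. Subtract background, threshold the vinculin channel, and keep the objects that run along the lateral membrane. Measure the center-to-center distance between successive objects in micrometers. Keep tissue handling consistent between ages, because spacing follows sarcomere length and therefore the state of contraction at fixation.

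Go ahead with V9131 as your segmentation channel, average the distances within each heart, and compare those averages between days 7 and 14.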